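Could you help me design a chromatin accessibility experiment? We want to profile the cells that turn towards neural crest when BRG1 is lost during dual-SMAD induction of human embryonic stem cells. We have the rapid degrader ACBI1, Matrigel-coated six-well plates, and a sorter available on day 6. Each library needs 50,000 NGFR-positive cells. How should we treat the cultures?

Your material depends on changing a choice that cells begin making as soon as the medium changes. A perturbation launched at that moment can miss the choice however fast it acts, probably because some protein lingers or chromatin takes time to follow. Put ACBI1 in only from induction, and you risk reaching the sorter with almost no crest to collect.

Deplete first. Give 0.5 µM ACBI1 or matched DMSO in pluripotency medium on day −1. After 24 hours, verify in parallel wells that BRG1 is gone and OCT4 and NANOG remain, then induce, supplying fresh compound daily. Budget for about one crest cell in ten, before sorting losses.

Pilot the timing in your line with two series, one starting on days 0 to 3, and the other starting on day −1 and washed out on days 0 to 3. Make libraries from the shortest exposure that matches continuous treatment.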